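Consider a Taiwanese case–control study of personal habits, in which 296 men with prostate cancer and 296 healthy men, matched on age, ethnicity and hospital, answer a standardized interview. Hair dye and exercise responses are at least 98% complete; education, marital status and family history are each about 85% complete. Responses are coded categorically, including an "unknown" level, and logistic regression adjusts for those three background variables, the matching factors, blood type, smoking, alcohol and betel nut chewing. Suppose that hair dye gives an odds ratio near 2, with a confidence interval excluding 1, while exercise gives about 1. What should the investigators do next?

The hair dye and exercise responses are nearly complete, so their few missing values can do little to either estimate. The gaps in education, marital status and family history deserve a moment's thought, because an "unknown" category pools men who really differ and therefore adjusts imperfectly for those variables.

Could that produce an odds ratio of 2? A confounder would have to be strongly related to both dye use and prostate cancer. Even one that doubled cancer risk and was present in 40% of dye users against 20% of non-users would inflate the odds ratio only about 1.17-fold if ignored entirely. Here each variable is recorded for about 85% of the men, so most of its confounding is already removed. Family history is a substantial risk factor but has little reason to track hair dye use, while education and marital status may track grooming but are only modestly related to diagnosis. The leftover bias is probably a few percent, far short of a doubling. Multiple imputation would be expected to give much the same answer, and the conclusion need not wait for it.

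The results can therefore be read in the ordinary way. Dye users have about twice the adjusted odds of prostate cancer, which, as with any interview-based case–control finding, is an association and does not establish cause. Exercise shows no evident association, although a sample of this size leaves room for a modest effect in either direction.

The investigators should write up both findings, giving the adjusted odds ratios, their confidence intervals and how missing responses were coded. If they recorded duration and frequency of dye use, they should examine whether the odds rise with exposure. The hair dye association is then worth following up in an independent population, ideally with use recorded before diagnosis.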